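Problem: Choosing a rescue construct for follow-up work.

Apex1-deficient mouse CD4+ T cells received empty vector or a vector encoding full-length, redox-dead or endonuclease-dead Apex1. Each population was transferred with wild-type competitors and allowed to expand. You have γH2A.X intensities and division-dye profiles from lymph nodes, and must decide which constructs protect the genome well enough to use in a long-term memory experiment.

Rank the constructs by lesion clearance and restored proliferation. Picking the lowest γH2A.X could select a construct that does nothing. Normal T cells stain intensely as they multiply, whereas Apex1-deficient cells are dim despite accumulating abasic sites and undergoing more apoptosis. The stain follows signaling at breaks and stressed forks, and an uncut abasic site leaves the backbone whole.

1. Sort each population by division number on day four or five, and assay its DNA with an aldehyde-reactive probe. Concentrate on cells beyond two divisions.
2. Compare dye dilution and day-five cleaved caspase-3 with those of the competitors.
3. Divide each population's γH2A.X intensity by that of wild-type cells in the same host. Expect empty vector to fall below one, and do not penalize a construct for raising the ratio toward one.

Full-length and redox-dead Apex1 should clear lesions and restore division, while the endonuclease-dead form should fail. Other laboratories report mixed γH2A.X results, so verify the direction in your empty-vector control before interpreting the remaining ratios.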